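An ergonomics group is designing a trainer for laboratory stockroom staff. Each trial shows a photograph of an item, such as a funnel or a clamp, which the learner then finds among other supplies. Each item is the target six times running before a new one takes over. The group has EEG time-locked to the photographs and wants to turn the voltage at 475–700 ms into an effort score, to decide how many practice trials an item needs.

Photographic cues can fill this window with a frontocentral negative slow wave that fades with practice.

**How could that mislead the designers?** Fading negativity raises voltage. Read as a late positive component, it suggests that practice increases effort.

**What comes before scoring?** Establish polarity and topography from mastoid-referenced Fz, Cz and Pz traces and a scalp map, pooling repetitions.

**What should guide practice length?** If the wave is negative and frontocentral, see where its signed Cz mean levels off, scoring the earlier N2 and N400 separately. Confirm against performance, because it is no pure effort measure.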